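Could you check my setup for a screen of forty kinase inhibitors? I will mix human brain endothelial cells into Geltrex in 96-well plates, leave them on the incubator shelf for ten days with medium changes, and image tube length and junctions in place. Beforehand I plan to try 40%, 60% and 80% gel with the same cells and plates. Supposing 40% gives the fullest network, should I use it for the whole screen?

Most people would simply take the pilot's winner, and here that is correct. Endothelial cells alone form dense networks in 40% Geltrex, do less well in 60%, and barely connect in 80%.

A plate pilot misleads when it is used to choose gel for floating, shaken organoid co-cultures. Cerebral organoids embedded with endothelial cells develop surface networks even at 80%, and 60% droplets break easily during collection and shaking, so 80% is the place to start for that work. Your screen consists of endothelial cells alone in still wells, imaged where they sit. The pilot therefore reproduces the conditions you care about.

Run it for the full ten days with your intended cell density, medium and solvent concentration. For the screen, keep the gel cold while dispensing, use a single lot, and put replicate vehicle wells on each plate. Score tube length and junctions against those wells, with a viability measurement to identify compounds that simply kill cells. A dense control network gives you room to detect inhibition, so use 40% throughout.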